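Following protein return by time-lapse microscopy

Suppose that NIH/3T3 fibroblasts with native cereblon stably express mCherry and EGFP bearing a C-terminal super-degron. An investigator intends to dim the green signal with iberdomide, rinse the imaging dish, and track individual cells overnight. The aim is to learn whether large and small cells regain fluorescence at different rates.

The concentration applied before filming shapes the curve that follows. Although 1 μM seems a sensible allowance for poorly responsive mouse cereblon, recovery from it is unsteady. Fluorescence increases at 3 h after rinsing and declines again at 6 h, as it also does after 0.1 μM. Fitting a simple rising curve to such a trace gives a misleading rate.

A dose near 10 nM avoids this reversal at little cost. The signal halves about every half hour, almost as quickly as at 1 μM, and bottoms out around 10–15%. It regains roughly 70% of its initial level within 3 h of washout and is still near that level a day later.

Validate a new line by exposing dishes to vehicle, 10 nM and 1 μM for 6 h and rinsing them identically. Inspect green and red intensities separately, including frames at 0, 3, 6 and 24 h. Once lasting recovery is confirmed, compare cell sizes at 10 nM, image frequently during the first 3 h, and let the fitted plateau fall below baseline.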